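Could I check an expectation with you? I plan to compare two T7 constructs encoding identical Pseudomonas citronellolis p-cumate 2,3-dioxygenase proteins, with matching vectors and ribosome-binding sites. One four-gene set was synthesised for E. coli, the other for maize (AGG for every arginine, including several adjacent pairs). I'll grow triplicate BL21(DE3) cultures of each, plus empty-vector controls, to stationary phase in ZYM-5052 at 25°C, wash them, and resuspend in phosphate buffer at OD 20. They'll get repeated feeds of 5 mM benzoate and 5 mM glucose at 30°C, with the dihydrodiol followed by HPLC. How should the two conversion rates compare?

My first thought is that identical proteins should turn over identically, but matching OD only matches biomass, so I need to ask how much active enzyme each cell contains. Would a rare-codon penalty cancel between constructs? The native Pseudomonas codons are gone, and only the maize set uses AGG throughout. BL21(DE3) has very little tRNA for AGG, and strong T7 expression will drain it. Adjacent AGG pairs are especially prone to stalling, frameshifting and truncation. With four proteins required, that should be a large penalty, which growth at 25°C is unlikely to remove.

Could slower translation improve folding and iron-sulfur assembly enough to compensate? That would require the E. coli version to be largely misassembled, and it wouldn't rescue frameshifted chains. A shared limit on benzoate uptake or NADH supply could narrow the gap, but only if both strains made ample enzyme.

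I therefore expect the E. coli construct to convert benzoate substantially faster, with the maize construct possibly close to empty vector, though I can't predict the ratio. I'd compare initial rates, check soluble full-length subunits, and repeat both constructs with extra argU tRNA, for example from pRARE. Preferential rescue of the maize construct would confirm the cause.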